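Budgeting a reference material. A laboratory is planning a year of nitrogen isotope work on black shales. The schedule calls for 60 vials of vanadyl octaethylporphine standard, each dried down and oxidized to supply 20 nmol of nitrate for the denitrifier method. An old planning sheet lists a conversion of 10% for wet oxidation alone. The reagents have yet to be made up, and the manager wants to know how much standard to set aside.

Set aside 300 nmol, plus spares. Each molecule carries four nitrogen atoms, so 5 nmol per vial suffices when conversion is complete. Autoclaving this dried standard in 1 mL of 0.05 M potassium persulfate in 0.5 M sodium hydroxide gives nearly complete conversion without ultraviolet pretreatment. Poor yields appear to belong to recipes with too little base, although that explanation is unproven. Carrying the 10% figure over to this reagent would overload every vial tenfold. Before dispensing the whole series, digest a few vials and confirm that each contains about 20 nmol of nitrate.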